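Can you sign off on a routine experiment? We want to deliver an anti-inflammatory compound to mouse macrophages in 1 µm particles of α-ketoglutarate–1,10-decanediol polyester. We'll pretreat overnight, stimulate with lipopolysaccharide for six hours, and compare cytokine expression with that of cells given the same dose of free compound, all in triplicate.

Not quite yet, because one arm receives a vehicle that breaks down into small molecules and the other doesn't. Such products can have activity of their own, which gets folded into the drug's apparent effect.

Your vehicle increases inflammatory cytokine expression in stimulated macrophages, probably partly through decanediol toxicity. It would pull against the compound and make delivery look inefficient.

Select the diol for how well cells tolerate it, even at some cost in release time. Particles made with 1,8-octanediol barely change these cytokines, and the same swap turns suppression of osteoblast differentiation into stimulation. React it 1:1 with α-ketoglutarate for 36 hours at 120 °C under vacuum. Don't count on any anti-inflammatory help from the new carrier, and add empty-particle, diol-only and untreated wells, each with and without lipopolysaccharide.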